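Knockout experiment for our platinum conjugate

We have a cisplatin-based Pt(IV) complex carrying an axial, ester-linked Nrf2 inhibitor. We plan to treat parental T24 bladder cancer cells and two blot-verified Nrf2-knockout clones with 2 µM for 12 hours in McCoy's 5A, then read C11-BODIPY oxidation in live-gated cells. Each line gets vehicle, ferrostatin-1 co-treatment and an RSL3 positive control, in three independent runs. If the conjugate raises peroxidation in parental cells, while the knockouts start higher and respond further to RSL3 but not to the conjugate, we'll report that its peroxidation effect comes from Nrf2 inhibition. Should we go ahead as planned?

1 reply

Your conclusion rests on the knockouts failing to respond, so the question is what else could silence them. A ceiling is the first candidate, given their higher baseline, but a further rise with RSL3 shows that both probe and membranes have room left. Losing the most oxidized cells from the live gate is another. That seems less likely at 12 hours, especially if RSL3-treated cells register within the same gate, and heavy killing would be visible in your existing data. Two verified clones also make a clonal accident reasonably unlikely.

The harder issue is that your compound is a prodrug. Pt(IV) must be reduced to release cisplatin and its axial ligand, and the ester may need hydrolysis to free the active inhibitor. Nrf2 controls glutathione synthesis, NADPH supply, several reductases and some carboxylesterases. Deleting it could therefore remove part of the activation machinery along with the intended target, although labs report mixed results on whether such losses slow activation. Released cisplatin can itself promote lipid peroxidation, so parental cells might respond to the platinum while knockouts stay flat because they release too little. That would reproduce your whole predicted pattern. RSL3 needs no such activation, and ferrostatin-1 suppresses peroxidation whichever fragment caused it, so neither separates the explanations.

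McCoy's 5A does contain ascorbate and glutathione, but only at low micromolar levels, so you can't count on the medium to activate the compound equally for every line. The knockouts may well retain enough reducing capacity, but nothing in the design shows that they do.

I would go ahead with two additions. Measure DNA-bound platinum by ICP-MS in all three lines after the same conjugate exposure, since total cellular platinum also counts intact prodrug. Then include the free inhibitor, at a dose that suppresses Nrf2 targets, in the BODIPY comparison. Report Nrf2 inhibition as the cause if platination is comparable and the free inhibitor reproduces the pattern. Unequal activation is only a risk, but I'm quite sure the current experiment cannot exclude it.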